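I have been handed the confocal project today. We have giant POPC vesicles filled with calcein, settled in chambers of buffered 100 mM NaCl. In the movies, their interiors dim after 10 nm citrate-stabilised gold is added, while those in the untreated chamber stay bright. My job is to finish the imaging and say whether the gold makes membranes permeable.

Every chamber that received gold also contained salt. Citrate gold can make phosphocholine membranes leak in saline, yet bind and bend them with negligible leakage in low salt. My bright control only tells me that NaCl alone does nothing, so it cannot expose an effect needing both.

I will split one vesicle batch between NaCl and sucrose, keeping buffer and pH identical and matching the internal osmolarity. Then I will image each with and without the same gold dose. If gold causes dimming only in NaCl, I will report salt-dependent leakage. If it does so in both, added salt is unnecessary.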